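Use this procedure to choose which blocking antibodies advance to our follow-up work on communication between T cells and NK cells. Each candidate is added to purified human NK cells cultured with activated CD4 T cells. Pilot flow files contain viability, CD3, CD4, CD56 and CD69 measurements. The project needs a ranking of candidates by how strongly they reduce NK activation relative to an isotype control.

Most people would rank using CD3−CD4− cells. However, co-cultured NK cells can acquire CD3 and dim CD4, so this probably omits contacted cells. Antibodies that alter contact could change that loss and shuffle the ranking.

1. Set up new cultures, labelling purified NK cells with CFSE before mixing, so their identity is fixed beforehand.
2. Gate live CFSE-positive singlets without CD3 or CD4 exclusion, to retain those NK cells.
3. Rank by isotype minus candidate CD69 percentage within this gate, because the denominators now match.
4. Compare with the conventional ranking, since the bias is inferred.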